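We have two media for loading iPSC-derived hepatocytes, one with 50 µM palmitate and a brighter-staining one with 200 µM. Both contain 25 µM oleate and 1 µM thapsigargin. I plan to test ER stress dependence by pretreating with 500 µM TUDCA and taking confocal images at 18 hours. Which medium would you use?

Ask where the extra brightness comes from. A larger signal helps an inhibition experiment only if the inhibitor can reach the added part. Otherwise it just raises the floor beneath your effect.

In the richer medium, much of the fat accumulates without thapsigargin. TUDCA may also be unable to cope with the combined burden, although that's unproven. You could get handsome images and wrongly rule out ER stress.

Make 50 µM your main condition, since the rescue seen there can vanish completely at 200 µM. The boundary may differ in your cells, so run it first within a series of 0, 50, 100 and 200 µM at constant oleate. Pair every load with wells lacking thapsigargin, and test both with and without TUDCA. The gap within each untreated pair tells you how much stressor-driven lipid there is to rescue.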